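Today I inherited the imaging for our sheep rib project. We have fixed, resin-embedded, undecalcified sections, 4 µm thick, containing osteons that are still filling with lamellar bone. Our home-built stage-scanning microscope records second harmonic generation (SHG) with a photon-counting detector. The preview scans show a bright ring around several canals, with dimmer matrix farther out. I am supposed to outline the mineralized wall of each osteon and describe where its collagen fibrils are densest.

My first impulse is to call the ring dense, finished bone, but that probably gets it backwards. In sections like these, deep unmineralized osteoid should be brighter than mature bone while holding far fewer fibrils. Its molecules seem ordered enough to generate SHG already, and mineral may attenuate the bone's signal. Counting photons changes none of this. Tracing the luminous edge would push the mineralized wall into the canal by the ring's width, perhaps 8 µm.

Above all, I need to see the mineral in the very section I scan. A consecutive section would differ too much.

1. I will scan unstained sections at 910 nm, collecting 450–460 nm, with ring and bone in one frame. The ring must stay within the counter's linear range.

2. I will take those sections for backscattered electron imaging.

3. I will register the pairs on osteocyte lacunae. Canal edges are unsafe landmarks because osteoid can vanish in high-energy backscatter. The mineral boundary gives my wall, and the bordering band with SHG but little mineral is provisionally deep osteoid.

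4. I will rotate crossed polarizers and look for birefringent bands continuous with the lamellae. Any superficial osteoid should lack birefringence.

5. For neighboring patches with similar lamellar orientation, I will calculate (osteoid counts − background)/(bone counts − background), expecting more than one. A calcium profile will let me handle the roughly 10 µm mineralization gradient separately.

6. I will answer the fibril question by transmission electron microscopy, expecting sparse fibrils in the ring.

The evidence for this ordering is limited, so I must estimate the ratio across our own animals. Attenuation is only a hypothesis, which I could probe by decalcifying and rescanning a section. If some osteons have no deep layer, I will record that as it is.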